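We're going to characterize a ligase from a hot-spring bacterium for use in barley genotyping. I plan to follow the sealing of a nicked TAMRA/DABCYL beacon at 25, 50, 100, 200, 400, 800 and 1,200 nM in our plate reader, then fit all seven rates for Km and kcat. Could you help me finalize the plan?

Fitting all seven unchecked could understate both constants. Beacon signals can lag from about 300 nM, making rates fall even where a gel shows no inhibition.

See whether yours do by reading at 5-second intervals alongside nicked and sealed standards. Keep every concentration if the standards are linear and there is no lag or downturn. Otherwise, measure early gel rates with quencher-free substrate, using fraction ligated × concentration. Should those also drop, consider inhibition. Should they hold, fit only below the affected concentrations. Without this check, use roughly 10–225 nM, omit lagging traces, and report apparent constants.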